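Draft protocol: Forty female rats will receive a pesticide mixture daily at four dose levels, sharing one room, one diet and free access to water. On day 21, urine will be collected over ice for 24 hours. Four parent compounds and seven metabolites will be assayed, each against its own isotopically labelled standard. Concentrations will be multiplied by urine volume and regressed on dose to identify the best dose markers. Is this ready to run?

Matrix suppression is the usual worry with urine, but the matched labelled standards should take care of it.

My concern is that every result gets adjusted for a nuisance that the design already restrains. An adjustment can remove only the scatter that its nuisance causes, whereas it always imports the error of the extra measurement. If the first is small, the data can come out noisier than they went in.

Here the nuisance is dilution, which common housing and a full day's collection probably even out. Recorded volume depends partly on what stays on the funnel, and multiplying by it does nothing about differences in absorption or metabolism. Useful markers could therefore be rejected for scatter that the calculation added.

In rats kept this way, converting to amount can weaken the dose relationship for most of a mixed panel, especially the parents. On limited evidence, even polar metabolites gain only about 0.01 to 0.06 in R², and some lose. The collection can go ahead once the analysis is amended:

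1. Make concentration the primary measure, record volumes, and check whether they vary with dose.
2. For each analyte, subtract dose-group means from log concentration and log volume, using detected values.
3. Regress the concentration residuals on the volume residuals. Conversion reduces log-scale scatter only if the slope is below −0.5.
4. Fit both measures against dose in the same rats, and bootstrap within groups for an interval on the R² difference. Switch only where the gain is convincing.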